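In a bare silica capillary at +10 kV, free plasmid DNA reaches the detector alongside lipid nanoparticles. Their merged peak suggests that every plasmid is encapsulated, until different running conditions expose the free DNA. In general, one coordinate cannot distinguish things that happen to share it.

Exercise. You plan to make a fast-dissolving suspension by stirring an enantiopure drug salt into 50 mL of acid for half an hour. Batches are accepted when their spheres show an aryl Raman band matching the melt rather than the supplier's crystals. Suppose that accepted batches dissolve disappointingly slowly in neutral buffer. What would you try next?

Solution. Acceptance depends on one coordinate, so two materials could be passing as one. The band corresponds to the merged peak, and an unlisted polymorph to the concealed plasmid. Amorphous content would then be overstated, and making smaller spheres would leave the cause untouched.

Changing the running conditions won't separate coincident Raman bands, so measure order itself. The match argues only against the supplier's form, and crystallized droplets can remain spheres. Withdraw suspended and settled material separately at, say, 2, 10, 20 and 30 minutes. Examine it wet by second harmonic generation, rotating the polarization, and compare full spectra with the melt. Confirm suspected crystals by diffraction. Accept a batch as amorphous only with a full spectral match and no detectable order.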